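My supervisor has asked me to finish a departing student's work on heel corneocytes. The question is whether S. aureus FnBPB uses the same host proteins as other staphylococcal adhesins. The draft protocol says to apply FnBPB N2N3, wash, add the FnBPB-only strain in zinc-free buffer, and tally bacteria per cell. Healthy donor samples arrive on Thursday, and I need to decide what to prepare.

Since FnBPB helps biofilms accumulate, I could be painting these cells with something the bacteria stick to. Lost sites and new sites might cancel out, leaving the same tally but more clumps, and omitting zinc won't ensure otherwise. I'll therefore rely on ClfB's domain to occupy loricrin, with buffer and equimolar FnBPB and nonbinding ClfA domains alongside. My score sheet needs a column for the proportion clumped. Support for this bridging idea is slim, so before claiming it I'll check that immobilised FnBPB domain catches our strain and misses an adhesin-negative one.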